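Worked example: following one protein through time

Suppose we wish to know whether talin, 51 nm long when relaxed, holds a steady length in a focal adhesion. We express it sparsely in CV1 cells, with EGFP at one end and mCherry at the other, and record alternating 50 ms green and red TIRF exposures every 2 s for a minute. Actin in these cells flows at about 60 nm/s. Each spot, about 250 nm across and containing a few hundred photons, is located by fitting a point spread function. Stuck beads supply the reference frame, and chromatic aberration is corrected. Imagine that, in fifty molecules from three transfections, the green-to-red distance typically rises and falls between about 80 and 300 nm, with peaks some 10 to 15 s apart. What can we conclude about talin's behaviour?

Dim spots give noisy positions, so first consider whether fitting error could create these swings. A spot 250 nm across with a few hundred photons can be located to roughly 10 to 20 nm, allowing for background, giving about 15 to 30 nm of error in the separation. Your 220 nm excursions are many times larger. Independent fitting errors would also produce frame-to-frame jitter, whereas your cycles span five to eight frames.

Movement between the two colour exposures is smaller still. At 60 nm/s, a 50 ms delay adds only about 3 nm. Tilting could change the projected distance, but it cannot make a 51 nm molecule appear 300 nm long.

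You can conclude that tagged talin does not hold a steady length. It repeatedly stretches to roughly six times its relaxed length and recoils to about one and a half times, every 10 to 15 s. Extension that large implies unfolding of rod domains. Actin flow could supply the extra 220 nm in about 4 s, so the timing is consistent with repeated gripping and release of moving actin, although establishing that cause would require perturbing the flow.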